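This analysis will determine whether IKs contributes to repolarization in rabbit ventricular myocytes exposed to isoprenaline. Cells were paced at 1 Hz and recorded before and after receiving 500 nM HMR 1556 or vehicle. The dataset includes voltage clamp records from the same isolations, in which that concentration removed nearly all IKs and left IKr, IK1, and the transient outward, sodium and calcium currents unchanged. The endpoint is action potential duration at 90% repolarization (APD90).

We will interpret prolongation beyond the vehicle response as an effect of IKs block. That interpretation is unsafe when a drug's potency has merely been assumed from another species. In zebrafish, for instance, JNJ303 lengthens action potentials at a concentration that scarcely inhibits the fish's IKs channel. Attribution then requires evidence of slower late repolarization, a larger effect under IKr block, and inhibition of the species' own channel. Here the clamp records already establish selective block of the native current at the working concentration, so a standard comparison is sufficient.

1. We will include cells that follow every stimulus and have a stable resting potential and APD90 in isoprenaline before treatment. Inclusion will be decided with treatment labels hidden.

2. We will average APD90 over ten consecutive beats at baseline and again at the end of exposure, using the same elapsed time in both groups. Cells with afterdepolarizations that prevent measurement will be counted and reported separately.

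3. For each cell, we will calculate the change in milliseconds and the percentage change, which is 100 × (final APD90 − baseline APD90) / baseline APD90.

4. We will estimate the mean change with drug minus the mean change with vehicle. This removes drift, including any fading of the isoprenaline response.

5. We will obtain a 95% confidence interval from a mixed model that groups cells by rabbit, since cells from one heart are not independent.

6. If the interval lies above zero, we will conclude that IKs contributes to repolarization and report the size of the prolongation. If it includes zero, we will say that no contribution was detected and state how large an effect remains plausible.

The conclusion will apply to this pacing rate and to adrenergic stimulation. No additional experiments are needed to identify the current.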